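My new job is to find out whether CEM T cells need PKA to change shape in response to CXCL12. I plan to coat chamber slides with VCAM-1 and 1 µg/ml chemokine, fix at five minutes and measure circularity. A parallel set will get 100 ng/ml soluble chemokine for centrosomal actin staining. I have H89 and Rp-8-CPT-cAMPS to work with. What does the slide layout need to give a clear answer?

It needs a weaker stimulus. At my planned doses, H89 blocks CEM deformation and lessens actin loss, while Rp-8-CPT-cAMPS spares both responses. I could easily dismiss H89's effect as off-target, even though the selective antagonist partly inhibits both when CXCL12 is three- to fourfold lower.

I'll fix the antagonist at 200 µM for 30 minutes. Drug and vehicle each get three coatings, at 0, 0.3 and 1 µg/ml, and three soluble doses, at 0, 25 and 100 ng/ml.

The zero wells matter because the antagonist alone makes cells rounder and adds centrosomal actin. I'll subtract each treatment's own resting value from its five-minute stimulated value. I can claim inhibition when that difference shrinks and the vehicle cells still respond convincingly. Some response should remain.

For independent support I'll order Ht31, which disrupts PKA anchoring and prevents deformation even at full CXCL12. I'll run it beside its inactive control, Ht31-P, at 20 µM for an hour, and coat slides for all three doses from the start.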